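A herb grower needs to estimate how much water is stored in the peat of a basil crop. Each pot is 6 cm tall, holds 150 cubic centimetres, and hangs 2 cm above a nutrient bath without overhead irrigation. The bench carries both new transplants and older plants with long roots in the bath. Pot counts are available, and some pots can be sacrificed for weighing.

Begin with the balance: stored water changes by inflow minus losses. Treating the gap as a barrier sets inflow to zero and predicts dry peat, possibly below 30% by volume. That holds until roots cross.

Surface tension can then draw wet roots together, and three are enough to enclose a channel. A wettable channel lifts water roughly h = 15/r, with both lengths in millimetres. A 0.5 mm radius gives 30 mm, which clears this gap.

Connected peat approaches 0.1 kPa of suction per centimetre above the bath, here only 0.2–0.8 kPa. It should therefore hold around 70% water or more if inflow matches losses. Assuming dryness could miss 60 mL per pot.

It follows that pots must be grouped by connection. Without lifting them, count those with no roots in solution, separate roots, and continuous wet bundles. Oven-dry peat from each group, taking each gram lost as one millilitre. Multiply each group's mean water per pot by its count, then add the totals. These weighings also test the rough percentages, which rest on limited observations of another crop.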